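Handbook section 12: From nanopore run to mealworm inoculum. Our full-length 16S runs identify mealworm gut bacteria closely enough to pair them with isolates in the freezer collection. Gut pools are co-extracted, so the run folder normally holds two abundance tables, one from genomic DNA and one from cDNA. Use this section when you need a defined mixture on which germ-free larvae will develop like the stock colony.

1. **Work from the genomic DNA table.** Inocula are measured in cells, whereas cDNA also reflects ribosomes per cell. Longer reads do not fix this. The cDNA table can overstate or change the top taxon, enough to make helpful strains harmful together.
2. Divide each chosen member's mean abundance by the sum across chosen members. Add members if this pushes the leader far beyond its surveyed range, since excluding taxa enlarges the remaining shares.
3. Grow isolates separately and equalize viable densities in nutrient-free buffer, so that pipetted volumes deliver those shares.
4. Choose the total dose from plate counts of colony bran, to approximate natural exposure.
5. Measure survival and weight in replicate dishes beside natural-community and germ-free controls. This check is required because DNA has copy-number and dead-cell biases, and its advantage is not consistent across labs. Survival below the germ-free level signals harm.
6. Plate survivors' guts, because a skewed inoculum can persist. If larvae do badly, lower the leading strain before swapping isolates.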